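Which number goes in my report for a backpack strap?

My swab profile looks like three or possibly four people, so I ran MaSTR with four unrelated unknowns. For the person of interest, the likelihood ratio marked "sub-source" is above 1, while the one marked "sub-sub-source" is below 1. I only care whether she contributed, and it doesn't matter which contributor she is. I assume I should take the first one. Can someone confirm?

Take the second, the Overall LR. Despite its label, it answers your question by multiplying locus ratios within each contributor position, then averaging those whole-profile products. Under this model, your result does not support inclusion.

The "sub-source" figure is the Simple LR, which doesn't track position between loci and runs higher. With one contributor too many, expect it to exceed 1 for non-contributors, while Overall stays below or near 1.

Evidence is limited, so confirm your version's definitions and test known non-contributors. Also rerun with three and disclose any changed conclusion.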